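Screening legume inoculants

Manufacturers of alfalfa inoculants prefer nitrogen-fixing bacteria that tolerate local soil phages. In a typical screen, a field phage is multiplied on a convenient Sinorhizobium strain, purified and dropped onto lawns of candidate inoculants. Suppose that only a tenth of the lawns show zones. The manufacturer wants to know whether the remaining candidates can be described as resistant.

That description applies only to the stock tested. Multiplied on another strain, the same phage might inhibit most of the candidates. Such shifts can occur between genetically identical, CsCl-purified stocks whose producers have matching restriction-modification gene lists, possibly because their DNA is methylated differently.

The size of any shift in rhizobia must be measured. Prepare stocks on two or more permissive strains, including a field isolate, equalise their titres and spot them in parallel on triplicate lawns. Favour candidates unaffected by every preparation, and check positive spots by plating dilutions for plaques.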